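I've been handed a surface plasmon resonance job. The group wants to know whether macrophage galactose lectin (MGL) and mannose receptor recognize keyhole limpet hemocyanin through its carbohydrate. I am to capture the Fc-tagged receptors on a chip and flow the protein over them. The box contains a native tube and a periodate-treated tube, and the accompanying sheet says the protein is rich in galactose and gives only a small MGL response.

The natural first move is to inject the oxidized tube as my blank. But what does periodate leave behind? It cuts between neighboring hydroxyls, so a 3-substituted galactose comes through whole. With plenty of galactose and so little MGL response, I suspect covered sites, and oxidation might open them up. That chemistry applies on a chip just as on a plate.

So I expect a larger MGL response and a smaller mannose receptor response. Uncovering is only a hypothesis, and I'll prepare several oxidation strengths to see whether the direction holds. I also need mock-treated material and a PNGase F digest, which I expect to lower mannose receptor binding while hardly moving MGL.

Size matters here because the instrument senses mass. Periodate can crosslink subunits and digestion can separate them, so I'll check aggregation and include dissociated, undigested protein.

I'll run in calcium, then retest any gain with EDTA, with free GalNAc, and after reducing aldehydes. An oxidized nonbinding glycoprotein will check for stickiness. My write-up will call both treated samples partially modified.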